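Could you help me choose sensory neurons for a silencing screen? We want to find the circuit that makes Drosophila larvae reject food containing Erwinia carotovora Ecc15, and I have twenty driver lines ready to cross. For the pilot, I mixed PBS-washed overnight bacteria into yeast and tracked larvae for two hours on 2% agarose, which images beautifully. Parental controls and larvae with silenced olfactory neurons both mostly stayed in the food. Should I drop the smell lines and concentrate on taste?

Larvae rapidly leave overnight Ecc15 when the food lies on nutrient agar, whereas on agarose even normal animals stay. The bacteria apparently need the plate's nutrients to become metabolically active again, and yeast paste cannot substitute. Your pilot therefore had no avoidance for silencing to remove. Keep the smell lines, especially as the cues are unidentified, and establish the response first.

1. Switch to LB agar containing, per liter, 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar. Apple-juice agar is an alternative. Adjust your imaging to suit it.
2. Take overnight cells up in PBS to OD600 200 and work 100 µL into 0.5 g of baker's yeast, around 500 µL. The nominal density is OD times suspension volume over yeast volume, or 40. Try 5–40 in the parental lines and settle on a dependable dose, expecting faster departure at 20–40.
3. Lay 100 µL on each nutrient plate and wait 30 minutes at room temperature. Shorter waits might work, but use the same interval for every genotype.
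4. Transfer at least 40 rinsed second instars, keep them dark, and measure the fraction outside the patch repeatedly for 2.5 hours or longer. Collect triplicates in three independent experiments. At a high dose, most parental larvae should leave.
5. Confirm on nutrient agar that larvae stay with clean yeast and with equal densities of heat-killed Ecc15 or harmless E. coli. Also split one live mixture between LB and agarose to see the plate effect in your own rig. Colony counts cannot replace this check, because living cells need not be producing cues.
6. Then screen, including parental controls in every batch and checking that silenced larvae crawl normally. If you follow up with choice tests, read them at 120 minutes as well as 20, since larvae enter contaminated food before rejecting it.

A line becomes a candidate only when it stays on food that its controls abandon.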